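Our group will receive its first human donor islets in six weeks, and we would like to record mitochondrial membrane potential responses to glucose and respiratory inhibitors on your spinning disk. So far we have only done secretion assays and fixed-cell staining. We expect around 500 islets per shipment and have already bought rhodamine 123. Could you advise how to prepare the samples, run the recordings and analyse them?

I would record intact islets in quench mode, where hyperpolarization dims the signal and depolarization brightens it. Rehearse on mouse islets or INS-1E cells first, and confirm biosafety approval for live human tissue on the microscope.

- On arrival, rest the islets for 24 to 48 hours in supplemented CMRL 1066 at 5.5 mM glucose. Pick about 150, ideally 100 to 150 µm across without dark centres, and keep others for a parallel secretion assay.
- Preincubate for an hour in Krebs-HEPES with 3 mM glucose and 0.1% BSA, adding 10 µg/mL rhodamine 123 for the last 20 minutes. Wash for 15 minutes, staggering batches to keep timing identical.
- Settle 5 to 10 islets on Cell-Tak or poly-lysine coated glass, since movement easily ruins recordings. Perfuse at 0.5 to 1 mL/min and 37°C.
- Use a 20x objective, minimal 488 nm power and a GFP emission filter. Image every 10 seconds, about 15 to 25 µm into the islet, because the core loads poorly.
- Record 10 minutes of baseline, 15 minutes at 16.7 mM glucose, 10 minutes with 5 µM oligomycin, then 5 minutes with 5 µM FCCP. Expect a fall with glucose and a sharp rise with FCCP. If FCCP gives no rise, try heavier loading.
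- A further fall with oligomycin need not mean hyperpolarization, since it can dim the mitochondria themselves in insulinoma cells, and possibly in islets. To interpret that step, record at 60x and separately measure mitochondria and nuclear regions they never enter. Nuclear dye tracks the cytosol, so accept hyperpolarization only if the nuclei dim.
- In separate runs, replace oligomycin with 1 µM each of rotenone and antimycin A, which should increase fluorescence. Flush with ethanol and then buffer between runs, as these drugs stick to tubing.

For analysis of the 20x recordings, correct movement, subtract background and measure whole islet cross-sections. Divide by baseline, correct drift against a low-glucose vehicle run, and report the glucose drop both as a percentage and relative to the baseline-to-FCCP range. Aim for three runs per condition and at least five donors, treating the donor as your n.

If islets move or load badly, or nuclei are hard to resolve, disperse some onto coated glass and record two days later.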